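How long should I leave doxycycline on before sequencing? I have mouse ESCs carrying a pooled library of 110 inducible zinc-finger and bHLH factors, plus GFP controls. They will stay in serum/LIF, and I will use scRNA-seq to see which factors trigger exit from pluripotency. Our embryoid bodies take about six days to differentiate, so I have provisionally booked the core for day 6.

Book it for about 24 hours after induction. Forced expression of a potent factor works much faster than an embryoid body, shifting the transcriptome in 12–24 hours even with LIF present. Afterward, slower division and extra death shrink that factor's share of the culture. Even three days can cost you strong hits, although the library may still look almost complete.

If you can pay for a second sample, take it near 72 hours to pick up slow responders. Depleting SSEA-1-positive cells might help at that stage, but the idea is untested here, so keep an unsorted control.

Do not require a hit to appear in both samples. When an early hit fades, look at how many cells it has left before concluding that they reverted. Then induce that line alone and check whether its pluripotency markers stay low. To ask about commitment, run a separate doxycycline withdrawal and profile at day 7.

This schedule has support from only one cell background. Confirm it with a short marker time course, especially if your induction is slow.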